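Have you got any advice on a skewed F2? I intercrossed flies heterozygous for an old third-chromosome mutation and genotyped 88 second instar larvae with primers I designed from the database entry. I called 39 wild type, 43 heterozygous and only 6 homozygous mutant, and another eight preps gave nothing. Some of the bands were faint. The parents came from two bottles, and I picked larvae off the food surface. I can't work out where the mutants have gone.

I suspect some parents weren't heterozygous. Losing homozygotes alone would leave two heterozygotes per wild type, whereas you have about one, as expected if many matings were heterozygote by wild type. One bottle may be mixed, or the females weren't virgins.

Next likeliest is poor amplification of the mutant allele, making heterozygotes look wild type and homozygotes blank. Old stocks often differ from the reference under primers. Mutants may also die early or feed elsewhere.

First genotype about ten adults per bottle alongside a known heterozygote, and test the eight blanks with control primers. If the mutant band is weak or those blanks amplify, redesign the primers. Then set up single pairs with virgins, genotype the parents after laying, and collect every offspring from a timed egg lay, counting unhatched eggs.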